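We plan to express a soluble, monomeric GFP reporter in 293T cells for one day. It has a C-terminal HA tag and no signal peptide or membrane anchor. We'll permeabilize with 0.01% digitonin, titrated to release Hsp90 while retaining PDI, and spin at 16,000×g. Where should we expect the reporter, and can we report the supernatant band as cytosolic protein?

The usual concern is that digitonin will break the ER, but your titration against PDI covers that.

Your design does resemble one in which material from a neighbouring compartment is counted as cytosol. A 16,000×g supernatant retains transport vesicles, so for an ER protein it overstates the free pool even when PDI is absent. That error, however, requires the protein to be vesicle cargo. With no signal peptide or anchor, your reporter is made in the cytosol and is not delivered into the secretory pathway.

Expect it mainly in the supernatant, alongside Hsp90, with some left in the cell pellet. Use your single spin, load equal cell equivalents of both fractions, and report the supernatant band as extracted cytosolic reporter.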